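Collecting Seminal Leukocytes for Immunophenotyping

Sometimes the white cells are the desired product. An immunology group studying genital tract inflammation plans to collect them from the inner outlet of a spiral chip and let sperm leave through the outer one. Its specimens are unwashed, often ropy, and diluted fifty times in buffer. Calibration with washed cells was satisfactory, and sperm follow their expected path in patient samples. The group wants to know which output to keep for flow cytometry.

Save the outer output and recirculate it, allowing about four passes. In ropy semen, most leukocyte-sized particles may initially accompany the normally focused sperm despite dilution, so discarding that output could lose most of your cells. The earliest pass or two chiefly conditions the fluid, perhaps by clearing gel from the inner wall, and large particles turn inward afterward. Keep each inner fraction separately, expecting the main harvest after conditioning. This application is extrapolated from limited experience with beads, so count real leukocytes at both outlets on every pass before discarding anything.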